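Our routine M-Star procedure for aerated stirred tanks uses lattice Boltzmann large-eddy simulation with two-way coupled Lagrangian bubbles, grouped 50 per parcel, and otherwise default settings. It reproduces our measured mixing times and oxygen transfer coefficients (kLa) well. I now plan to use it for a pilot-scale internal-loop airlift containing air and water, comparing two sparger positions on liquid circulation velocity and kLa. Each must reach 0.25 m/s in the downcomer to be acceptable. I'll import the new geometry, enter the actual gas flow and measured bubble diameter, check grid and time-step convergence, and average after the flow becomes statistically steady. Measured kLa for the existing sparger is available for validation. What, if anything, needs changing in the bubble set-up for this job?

Let's see what has to carry over from the tanks. We need the right bubble area and residence time for kLa, and the right force on the liquid for circulation. Actual gas flow and measured diameter anchor the first two, and air and water give us no obvious reason to change the drag law. Your convergence checks and averaging cover resolution and start-up effects.

The force is less well established. In a stirred tank the impeller usually supplies most of the motion, so mixing time and kLa can look good even with poor bubble feedback. In an airlift, that feedback drives the entire loop.

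You do have two-way coupling on, but what does a parcel of 50 actually exert? Counting 50 bubbles towards area and holdup doesn't establish that the liquid receives the force of all 50, and I can't confirm that from the setting's name. If it receives only one bubble's worth, circulation could be several times too slow. Even with correct scaling, the force is concentrated on one trajectory, which can distort plume spreading and carry-over into the downcomer. Those are just the things that moving the sparger changes.

Would your checks catch this? A wrongly scaled force can converge perfectly well. Matching kLa wouldn't settle it either, because slower circulation can increase gas residence time and offset other errors. So you could pass both checks and still misjudge the 0.25 m/s threshold.

Removing the grouping looks affordable. For illustration, 500 litres at 3% holdup with 3 mm bubbles contains about a million bubbles, which is manageable on a GPU.

I'd therefore run both sparger positions with one bubble per parcel, keeping two-way coupling. In the first steady run, confirm that the total upward force passed to the liquid roughly equals the bubbles' net buoyancy before trusting the downcomer velocities.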